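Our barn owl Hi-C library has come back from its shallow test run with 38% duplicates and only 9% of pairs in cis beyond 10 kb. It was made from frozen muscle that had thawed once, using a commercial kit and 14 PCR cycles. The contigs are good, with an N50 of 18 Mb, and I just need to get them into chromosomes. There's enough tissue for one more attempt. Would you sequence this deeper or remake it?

I'd remake it. A duplicate rate of 38% in a shallow run means the library has few unique molecules, so deeper sequencing will mostly reread them. The 9% long-range cis figure is also poor, as I'd want at least 20% and ideally 30-40%. The likeliest cause is chromatin damage from the thaw, with low input and 14 cycles compounding it.

Before using the tissue, check that the duplicates aren't mainly optical, and that the 9% was calculated on your own contigs, remembering that contacts between contigs count as trans. With an N50 of 18 Mb, that shouldn't explain much. Many very short, inward-facing pairs point to poor digestion or ligation, while abundant, evenly scattered trans pairs suggest damaged nuclei or weak crosslinking.

If you can get it, use blood, ideally from the same bird. Avian red cells are nucleated, so tens of microlitres are plenty, and another barn owl will do for scaffolding (a female if you need the W). Otherwise, check a sliver of the muscle for high molecular weight DNA first. Grind it under liquid nitrogen and put the powder straight into fresh formaldehyde, typically 1-2% for 10-20 minutes as your kit directs. Use the upper end of the recommended input, pass the kit's digestion and ligation checks before continuing, and set the cycle number by qPCR, aiming for 8-10. Splitting the PCR across all the beads helps preserve complexity. With only one attempt left, an experienced provider is worth considering.

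Test the new library with a few million pairs, then sequence about 150-200 million, scaffold with YaHS and curate the map by eye, especially the smallest chromosomes.

Keep the old library as your fallback. Contigs this good need relatively few contacts, so if preseq predicts several tens of millions of unique pairs, a modest run may still place most of them. Failing that, order them against a chromosome-level barn owl assembly with RagTag and label the result as reference-guided.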